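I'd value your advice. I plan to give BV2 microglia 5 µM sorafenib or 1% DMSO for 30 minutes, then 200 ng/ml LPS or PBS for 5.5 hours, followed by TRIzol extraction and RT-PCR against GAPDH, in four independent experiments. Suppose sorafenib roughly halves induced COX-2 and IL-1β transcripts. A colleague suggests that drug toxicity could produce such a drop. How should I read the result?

Relative RT-PCR works best on comparable populations of living cells, with intact RNA and a reference transcript that treatment leaves steady. Sorafenib deserves scrutiny because it is an antiproliferative kinase inhibitor that can also stress mitochondria, and BV2 cells are a dividing, immortalised line. The question is whether 5 µM for six hours is enough to break those assumptions.

Simple cell loss would not halve the result, because fewer cells yield less GAPDH as well as less COX-2 and IL-1β, and normalisation cancels the difference. Six hours also allows little divergence through growth arrest. Toxicity would instead have to leave roughly half the sampled cells unable to respond while retaining their GAPDH RNA, or substantially depress transcription in most of them. That is considerable injury for this dose and duration, particularly in serum-containing medium, where much of the drug is protein-bound. Marked killing is more likely with higher doses or exposures of a day or more.

Alternatively, GAPDH itself could shift, but it would need to double relative to total RNA, about one PCR cycle, to explain the result. That is unlikely for an abundant, long-lived transcript over six hours, and would be visible in the GAPDH signal at equal RNA input. DMSO at 1% can dampen inflammatory responses, but with matched vehicle it cannot account for the difference between groups.

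The result is best read as sorafenib reducing LPS-induced COX-2 and IL-1β mRNA by about half, with toxicity an unlikely explanation. Similar RNA yields and GAPDH signals, including in the sorafenib-plus-PBS wells, would support this, and a parallel six-hour dye-exclusion count would address the colleague's concern directly. The conclusion applies to transcripts in BV2 cells, leaving protein output and the responsible kinase to be established.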